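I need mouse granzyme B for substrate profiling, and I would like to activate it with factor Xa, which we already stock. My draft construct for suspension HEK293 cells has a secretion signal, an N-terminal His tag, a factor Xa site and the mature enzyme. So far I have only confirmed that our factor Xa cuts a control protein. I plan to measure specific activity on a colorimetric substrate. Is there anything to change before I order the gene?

Yes, add trypsinogen's acidic, enterokinase-cleavable propeptide. Order the gene as secretion signal, acidic propeptide, factor Xa site, mature granzyme B and His tag. Cleavage must expose the exact mature N-terminus, so the borrowed segment will be gone from your final enzyme.

Your draft provides somewhere to cut, but the region upstream also affects how much activatable protein the cells deliver. Without the segment, yield can fall and activity can be undetectable, which you could easily blame on factor Xa. The benefit is not established for your enzyme and activator pair, so also order a version lacking only the segment.

Express both together, and measure milligrams recovered and activity per milligram separately. Sample reactions with and without factor Xa over at least 24 hours. At the plateau, divide activated Vmax by untreated Vmax to get your signal window. Check propeptide removal on an immunoblot and the cut position by N-terminal sequencing.

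Finally, test any other proteases the zymogen will meet, and keep it away from enterokinase, which can still switch it on.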